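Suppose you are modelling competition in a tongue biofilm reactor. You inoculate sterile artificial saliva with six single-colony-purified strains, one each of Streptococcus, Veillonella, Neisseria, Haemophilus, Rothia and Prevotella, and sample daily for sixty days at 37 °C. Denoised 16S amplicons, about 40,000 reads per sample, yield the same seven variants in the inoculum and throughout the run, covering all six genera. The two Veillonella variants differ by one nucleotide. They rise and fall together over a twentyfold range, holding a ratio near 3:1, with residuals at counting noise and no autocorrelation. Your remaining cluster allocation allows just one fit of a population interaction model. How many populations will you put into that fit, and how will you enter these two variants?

Six purified strains went in, and seven sequence variants came out. Counting each denoised variant as a population assumes that each genome carries just one version of the 16S gene. Bacteria often carry several ribosomal operons, however, and the copies need not be identical. Veillonella typically has four, so one copy differing by a nucleotide would give three reads of one variant for every read of the other.

Now compare that expectation with the run. Copies in one chromosome must rise and fall together, and their ratio should vary only through sampling. You see a ratio near 3:1 over a twentyfold range, with residuals at counting noise and no memory from day to day. That is just the predicted behavior.

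Could two strains have survived the colony purification? It can happen, but they would then need to remain matched for sixty days of growth and decline. Even a small fitness difference should produce a trend or autocorrelated wandering, and their starting ratio would have to mimic an operon ratio by chance. A mutant arising in the reactor does not fit, since both variants were in the inoculum. A recurring sequencing error could track its parent, but a quarter of the reads is implausibly high, and it would still represent no additional population.

Keeping the variants separate would also harm the fit. Two proportional series give the model no way to distinguish their effects on other species. You would expand the interaction matrix from thirty-six coefficients to forty-nine while adding no biological information, and might read meaning into arbitrary estimates.

Fit six populations, summing the two Veillonella counts in each sample into one series before any transformation. If you convert reads to cell abundances, apply the copy number correction once to that sum, as you would for each other strain. I am highly confident in merging them. Differing operons within one genome remains an inference, but the decision does not need to wait for genome sequencing.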